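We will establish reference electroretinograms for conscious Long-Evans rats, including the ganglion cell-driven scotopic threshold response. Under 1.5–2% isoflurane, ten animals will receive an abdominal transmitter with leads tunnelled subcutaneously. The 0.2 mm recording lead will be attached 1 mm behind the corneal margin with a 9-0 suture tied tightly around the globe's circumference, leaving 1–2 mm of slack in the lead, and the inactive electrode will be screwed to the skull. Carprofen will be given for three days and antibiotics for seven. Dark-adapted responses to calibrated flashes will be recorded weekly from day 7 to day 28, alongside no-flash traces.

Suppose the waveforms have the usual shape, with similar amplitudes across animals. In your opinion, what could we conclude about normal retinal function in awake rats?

I first need to know whether the recorded eye is still normal, and the attachment worries me. A small stitch through the superficial sclera would probably disturb little. Here, though, the suture is tied tightly around the globe just behind the limbus. That compresses the eye and can obstruct the episcleral veins draining aqueous humour. It is essentially the circumlimbal suture method used to produce chronic ocular hypertension in rats.

Would the effect be large enough to matter? I would expect a sharp pressure rise on tying, followed by a smaller elevation that could last for weeks. Ganglion cells are especially vulnerable to this, so the scotopic threshold response is the component most likely to be reduced during days 7 to 28. The a- and b-waves could be less affected and retain their familiar shape. Slack in the lead prevents tugging but does not loosen the ring, and neither carprofen nor antibiotics relieves the compression.

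Similar amplitudes do not reassure me, because every animal receives the same suture and could have a similar deficit. No-flash traces establish the noise level, and even stable weekly responses could miss damage sustained before day 7. By comparison, lingering isoflurane is no real concern a week after surgery.

I would conclude that the system records reproducible responses in awake rats, but from eyes that probably have raised pressure and depressed ganglion cell function. The values should not be treated as normal references. I would anchor the electrode with local superficial scleral stitches that do not encircle the globe, then measure pressure in both eyes before surgery, immediately afterwards and weekly. Comparing implanted and fellow eyes by conventional electroretinography under the same anaesthetic, with final ganglion cell counts, would establish whether the revised implant leaves the retina normal.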